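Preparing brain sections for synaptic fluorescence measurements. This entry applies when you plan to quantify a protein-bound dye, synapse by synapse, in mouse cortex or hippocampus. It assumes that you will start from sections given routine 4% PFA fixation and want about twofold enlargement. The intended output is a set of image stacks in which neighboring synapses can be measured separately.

1. Image a spare section and process it first. Results are inconsistent across labs, and another formulation typically leaves unsoftened brain cracked or misshapen in water.
2. Incubate for 1 hour in 0.033 mg/ml acryloyl-X in PBS, so that proteins will attach to the gel.
3. Infiltrate for 30 minutes, shaking on ice, with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED in PBS. Substitute nothing, since the reason recipes behave differently is unknown.
4. Hold in a chamber at 37°C for 1 hour to set the gel.
5. Trim and go directly to three 1-hour washes in pure water. Conventional protease or hot SDS softening is needless here, because the tissue roughly doubles without visible cracks.
6. Mount flat, image by Airyscan, and compare landmarks with the first image to reveal uneven swelling.
7. Stop if there is damage or distortion, and review recipe, fixation and thickness. If the spare is sound, evenly doubled and measurable, prepare the batch identically.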